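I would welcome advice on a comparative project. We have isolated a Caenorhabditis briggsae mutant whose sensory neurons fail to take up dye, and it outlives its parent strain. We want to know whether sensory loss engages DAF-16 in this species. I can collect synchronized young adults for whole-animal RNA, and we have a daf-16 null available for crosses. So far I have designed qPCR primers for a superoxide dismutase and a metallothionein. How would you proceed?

A sensory mutant can depend on DAF-16 while its familiar induced reporters stay at normal levels. In young adult C. elegans daf-10 mutants, the DAF-16-like pattern consists mostly of reduced expression of repressed targets. Your two assays would miss such a response. Whether C. briggsae behaves similarly needs testing, since even C. elegans cilia mutants differ considerably.

Because your mutant is uncharacterized, begin with RNA-seq on at least three biological replicates, all fed identically. Map several independent DAF-16 target lists to orthologs. Test your upregulated genes against induced targets and, separately, your downregulated genes against repressed targets, using a hypergeometric test. Chance overlap is nK/N for n changed genes, K targets and N measured genes. Enrichment on the downregulated side alone is worth pursuing.

Check DAF-12 and pathogen-response lists too, but retain shared genes and let crosses settle their regulation. Validate them by qRT-PCR in the parent, both single mutants and the double. A DAF-16-dependent change must weaken in the null background, with a significant interaction in a two-way ANOVA on ΔCt. Finally, check whether the null suppresses the longevity.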